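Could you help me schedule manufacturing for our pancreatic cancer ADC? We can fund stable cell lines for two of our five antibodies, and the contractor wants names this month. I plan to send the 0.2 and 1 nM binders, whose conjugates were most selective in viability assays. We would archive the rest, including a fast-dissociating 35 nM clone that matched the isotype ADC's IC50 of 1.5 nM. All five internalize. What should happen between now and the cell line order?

Put a reduced-dose xenograft comparison ahead of that order, because the clone you would archive could be your best drug. Its occupancy when nonspecific killing sets in is about C/(C + Kd) = 1.5/36.5, or 4%, so matching isotype tells you little. In solid tumors, weaker binding can improve penetration and slow target-mediated clearance.

1. Using research-grade material, check conjugate quality and confirm specific cell binding, titrating well past each Kd. Keep all that pass.
2. Dose those and the isotype ADC equimolarly, with matched drug loading. Descend in roughly threefold steps until the candidates differ, since they may all suppress growth at the top dose.
3. Measure tumors for six to seven weeks to catch relapse. Track plasma antibody for at least three weeks, and stain satellite tumors for human IgG at 24–72 hours.
4. Order cell lines for the two that best combine lasting low-dose control with tolerability.

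Support for moderate binders comes from few antibodies, so your favorites may still win. Ask the contractor to hold a later slot while you find out.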